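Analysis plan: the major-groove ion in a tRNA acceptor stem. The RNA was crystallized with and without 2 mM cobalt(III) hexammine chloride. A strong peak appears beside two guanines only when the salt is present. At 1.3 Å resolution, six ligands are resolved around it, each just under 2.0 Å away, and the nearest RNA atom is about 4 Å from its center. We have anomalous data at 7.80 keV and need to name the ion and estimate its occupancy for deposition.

A hasty report might label this ion a possible cobalt and zinc mixture, raising a doubt that the chemistry does not support. That doubt belongs to sites where histidines or carboxylates bind an exchangeable metal directly. There, stray zinc can outcompete the added metal, even if the site fills only with the salt, and data across each candidate's edge are needed.

Here the RNA supplies no ligand to the metal. It binds an intact complex, whose ammines exchange far too slowly for zinc to replace the cobalt. Zinc forms no comparable stable complex in the drop. We will therefore make the usual assignment.

1. We will calculate an anomalous difference map from the 7.80 keV data, just above the cobalt edge, and confirm that its peak lies at the ion's center.
2. We will model cobalt hexammine with standard restraints and refine one occupancy for the whole group.
3. We will inspect residual density and hydrogen bonds to the guanines.

We will deposit the ion as cobalt hexammine, treating its occupancy as approximate because it correlates with the B-factors.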